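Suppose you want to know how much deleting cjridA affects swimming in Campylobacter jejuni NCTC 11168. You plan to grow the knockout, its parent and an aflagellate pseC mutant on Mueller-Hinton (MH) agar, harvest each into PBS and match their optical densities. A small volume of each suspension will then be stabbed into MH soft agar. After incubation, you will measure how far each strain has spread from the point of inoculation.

The choice of suspending liquid deserves thought when this mutant is tested for autoagglutination, in which cells clump and settle out of a standing tube. Its partial flagellar defect shows reproducibly at 24 hours in MH broth with 0.002% Tween-20, whereas anecdotal evidence suggests that PBS and plain broth hide it.

Here, however, nothing is measured by settling. The PBS only carries cells to the plate, and the readout is movement through agar. The medium that matters is the agar itself, because the cjridA motility defect shows on MH but disappears on Brucella and brain heart infusion agar. The plan already uses MH, so the ordinary procedure applies.

1. Prepare MH soft agar at 0.4% agar. Pour equal volumes from one batch, and let the plates set on a level surface.
2. Grow all three strains on MH agar for the same length of time under microaerobic conditions.
3. Harvest gently into PBS and adjust the suspensions to the same OD600. Use them promptly, mixing each just before sampling so that the inocula are equal.
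4. Stab 1 µL of each into the agar at well-separated positions. Put all three strains on each plate so that they share any variation in depth or moisture.
5. Incubate the plates upright and microaerobically at 37 °C until the parent has formed a clear halo, usually within one or two days. Stop before neighboring halos meet.
6. Measure two perpendicular diameters of each halo and average them. Check that the pseC mutant has stayed at its inoculation point.
7. Divide the knockout's diameter by the parent's on the same plate, and repeat with independently grown cultures.

Go ahead with PBS and no detergent, and report the relative halo diameter as the measure of motility on MH agar.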